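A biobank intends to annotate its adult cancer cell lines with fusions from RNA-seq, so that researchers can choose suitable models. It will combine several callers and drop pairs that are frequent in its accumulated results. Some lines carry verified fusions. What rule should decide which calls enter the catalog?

Past calls include true and false detections, so a pair's frequency is (truly called cases + falsely called cases) / all cases. Today's votes appear nowhere in that fraction. Agreement therefore cannot stop a real fusion from being deleted as common, although the evidence is one synthetic-control pair.

Protection must override filtering: keep known pathogenic pairs whenever at least two callers agree. Unlisted drivers remain exposed, so run verified lines unfiltered, filtered, and filtered with that override, tracing losses by frequency, spacing and reads. Build the catalog with the override on.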